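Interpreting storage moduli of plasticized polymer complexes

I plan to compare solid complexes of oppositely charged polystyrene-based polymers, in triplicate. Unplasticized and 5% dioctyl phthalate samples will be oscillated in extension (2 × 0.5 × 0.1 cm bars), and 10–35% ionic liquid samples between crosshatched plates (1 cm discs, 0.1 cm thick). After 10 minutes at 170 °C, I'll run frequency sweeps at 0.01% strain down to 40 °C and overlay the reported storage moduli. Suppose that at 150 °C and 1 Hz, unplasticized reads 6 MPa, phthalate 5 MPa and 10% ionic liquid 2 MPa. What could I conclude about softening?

The chains in your bars are being stretched, while those in your discs are being sheared, so the instrument reports E′ for one and G′ for the other. For an isotropic, nearly incompressible material, E′ is about three times G′. Your readings therefore correspond to shear moduli of roughly 2 MPa unplasticized, 1.7 MPa with phthalate and 2 MPa with ionic liquid.

Could that conversion itself mislead? Lowering Poisson's ratio from 0.5 to 0.35 only changes the factor from 3 to 2.7. Clamping, and the uncertain gap where crosshatched teeth bite into a 1 mm disc, could add errors of roughly tens of percent. These could hide modest softening, but are unlikely to conceal a threefold change.

The samples also spend ten minutes at 170 °C, where they lose water, itself a strong plasticizer of these complexes, and possibly some phthalate. By 150 °C you are measuring largely dried material. The shared heating makes that a reasonable comparison, though weighing before and after would show whether losses differ.

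You could conclude that these numbers show no clear softening by 10% ionic liquid at 150 °C and 1 Hz, because the apparent threefold drop is what changing deformation mode alone predicts. The phthalate comparison uses one geometry and suggests about 17% softening, if that exceeds your specimen scatter. Convert E′ to G′ before overlaying, and run at least one composition in both fixtures to measure the actual offset. Trends within the 10–35% series remain directly comparable, and higher loadings or other temperatures may well show softening.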